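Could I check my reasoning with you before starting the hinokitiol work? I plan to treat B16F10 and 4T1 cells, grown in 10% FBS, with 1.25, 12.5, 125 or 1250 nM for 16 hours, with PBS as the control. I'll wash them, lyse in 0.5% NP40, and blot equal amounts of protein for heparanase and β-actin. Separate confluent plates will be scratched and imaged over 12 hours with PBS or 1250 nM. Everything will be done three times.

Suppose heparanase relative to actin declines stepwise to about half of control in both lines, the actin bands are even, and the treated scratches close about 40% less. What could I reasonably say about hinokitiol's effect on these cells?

Let's ask what else differs between our treated and control wells. Could the treated cells simply be dying? Our top dose is only 1.25 µM, while hinokitiol toxicity generally emerges at roughly several to tens of micromolar, often over longer exposures. We also wash away floating cells and load equal protein, so modest cell loss cancels. Even actin doesn't prove viability, but halving heparanase relative to it through toxicity would require substantial injury to the attached cells. That is unlikely in 16 hours with 10% serum, especially as the decline begins at lower doses.

Slower division would not cancel between scratches, so we should size that too. With doubling times of roughly 14 to 20 hours, and slower growth at confluence, 12-hour closure comes mostly from movement. We would need something approaching complete arrest to explain a 40% deficit, which is improbable at this dose.

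We can reasonably say that hinokitiol lowers cellular heparanase protein dose-dependently in both lines, to about half, and that 1250 nM reduces scratch closure by about 40%, most likely by slowing migration. Whether the heparanase decrease causes that slowing is a separate question, which restoring heparanase expression would test.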